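A pharmacologist would naturally assume that if nerves still respond without two ion channels, those channels don't matter. Yet lidocaine-evoked peptide release from mouse nerves needs both at 10 mM. At 30 mM, a separate mechanism, drawing partly on stored calcium, makes knockouts respond too. A surviving response can conceal different workings.

Take that thought into the greenhouse.

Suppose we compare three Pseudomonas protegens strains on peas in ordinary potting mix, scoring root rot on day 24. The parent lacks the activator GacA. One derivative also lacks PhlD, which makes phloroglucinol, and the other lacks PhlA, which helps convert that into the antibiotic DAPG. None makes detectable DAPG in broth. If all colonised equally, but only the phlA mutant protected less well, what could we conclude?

Each derivative loses one step, and we see only the eventual effect, which stays normal wherever an alternative takes over. Our phlD mutant resembles the knockout nerve at high dose, with phloroglucinol from its surroundings as the possible alternative. Trust that strain alone and you would discard DAPG. But imported precursor cannot help a cell unable to convert it, so the two deletions need not agree.

Unchanged protection without phlD is thus inconclusive, even with nothing detectable in broth, while the phlA result suggests DAPG made from external precursor. To test that reading, put all three strains on agar with and without 50 µg/mL phloroglucinol and measure DAPG by HPLC. Expect it from the fed parent and phlD mutant only. Then complement phlA, which should restore protection, and look for both compounds in the pots. Until you find them, describe production there as probable.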